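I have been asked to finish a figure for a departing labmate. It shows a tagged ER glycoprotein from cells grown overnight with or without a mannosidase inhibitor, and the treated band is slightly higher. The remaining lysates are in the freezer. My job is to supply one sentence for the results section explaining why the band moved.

So far I can only write that it migrated more slowly. Mannose is tempting, but a dozen extra residues weigh about 2 kDa, and so does a short uncleaved signal sequence.

Does this protein lose its signal sequence promptly? If so, mannose remains my favorite. EDEM1 does not, and its shift after prolonged kifunensine can outlast glycan removal, possibly because cleavage is delayed. That mechanism is unproven, and an overexpressed protein is a thin precedent, so I need my own test.

I will denature both lysates, treat half of each with PNGase F, and run everything together with the digests in neighboring lanes. Once I have verified complete digestion, aligned bands will mean that N-glycans caused the shift. Any leftover gap means something else contributes, and subtracting it from the original gives the approximate glycan portion.

A leftover gap would send me to carbonate extraction for anchoring, a Triton solubility check for aggregates, and N-terminal mass spectrometry. Meanwhile, my sentence would say that mannose alone cannot account for the shift.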